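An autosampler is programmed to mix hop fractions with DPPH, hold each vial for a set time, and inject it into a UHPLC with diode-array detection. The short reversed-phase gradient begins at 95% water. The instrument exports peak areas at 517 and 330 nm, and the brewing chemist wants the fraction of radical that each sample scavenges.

The detector sees only radical that survives both the vial and the separation. Reduction during separation depends mainly on water content, so a fast run offers little protection.

As a simple model, let C be the initial concentration, x the amount scavenged, and L a fixed loss during the run. The control area is k(C − L), where k is the response factor, and the sample area is k(C − x − L). Their difference divided by the control is x/(C − L), whereas the chemist wants x/C. The usual calculation is thus inflated by C/(C − L), and once L reaches C there is no peak. That can happen even at 1 mM.

C must therefore greatly exceed L. Lost radical appears as DPPH-H, which supplies a test. Program reagent-only injections from 0.5 to 3 mM with the real gradient and volume. Divide radical area at 517 nm by DPPH-H area at 330 nm, and work beyond the point where this ratio levels off, ruling out saturation. Try 2.5 mM initially, remembering that this value may not transfer between columns.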